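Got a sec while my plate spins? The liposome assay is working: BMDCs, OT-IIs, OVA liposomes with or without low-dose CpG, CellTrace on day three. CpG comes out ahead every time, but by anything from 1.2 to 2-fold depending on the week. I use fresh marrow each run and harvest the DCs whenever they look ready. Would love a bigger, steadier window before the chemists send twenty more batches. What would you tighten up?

I'd tighten the DCs first, since harvesting by eye lets their baseline maturation drift. Freeze one big batch of pooled marrow, then fix the seeding density, feeds and harvest day (seven is fine). Stick to one lot each of serum and GM-CSF, and collect gently.

For a bigger window, run one grid of OVA liposome dose against CpG dose. Pick the point where liposomes alone give about 20 to 30% divided and CpG is just below its plateau, starting with 5,000 DCs to 50,000 OT-IIs. Back off if division falls at higher CpG doses, which can induce suppressive nitric oxide and prostaglandin E2. Add counting beads, because divided cell numbers often separate better than percentages.

When the twenty arrive, match them by measured OVA content, test three doses each, and normalise to a reference batch on every plate. Keep that reference in the fridge, as freezing can make liposomes leak.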